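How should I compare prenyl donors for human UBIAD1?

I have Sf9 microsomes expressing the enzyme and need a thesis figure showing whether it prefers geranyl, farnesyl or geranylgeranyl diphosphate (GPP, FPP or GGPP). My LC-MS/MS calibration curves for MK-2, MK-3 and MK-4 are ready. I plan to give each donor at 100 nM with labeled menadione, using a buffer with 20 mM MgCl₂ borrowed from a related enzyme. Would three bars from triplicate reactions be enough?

Those bars would be tilted toward the shorter donors. In UBIAD1 microsomes, added magnesium boosts the GPP and FPP reactions up to 30 mM but depresses the GGPP reaction, which runs best unsupplemented. Your borrowed buffer would partly determine the answer.

Plot three curves instead, testing each donor with 0, 0.1, 1, 10 and 30 mM added MgCl₂. Use 5 µg protein and 100 nM of each substrate in 1 mL of 100 mM Tris-HCl, pH 8.5, with 1 mM DTT. Allow three hours at 37 °C, then add ethanol and internal standard and extract with hexane. Include mock-infected and DTT-free blanks.

Express the MK-4 loss as 1 − (supplemented rate / unsupplemented rate). Then show the donor ranking twice, once in a common buffer and once at each donor's optimum, with magnesium stated in the legend.

Reports are mixed, and purified enzyme at high GGPP can actually benefit from magnesium. Trust your own curves, and redo them along with a pH profile for any other preparation.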